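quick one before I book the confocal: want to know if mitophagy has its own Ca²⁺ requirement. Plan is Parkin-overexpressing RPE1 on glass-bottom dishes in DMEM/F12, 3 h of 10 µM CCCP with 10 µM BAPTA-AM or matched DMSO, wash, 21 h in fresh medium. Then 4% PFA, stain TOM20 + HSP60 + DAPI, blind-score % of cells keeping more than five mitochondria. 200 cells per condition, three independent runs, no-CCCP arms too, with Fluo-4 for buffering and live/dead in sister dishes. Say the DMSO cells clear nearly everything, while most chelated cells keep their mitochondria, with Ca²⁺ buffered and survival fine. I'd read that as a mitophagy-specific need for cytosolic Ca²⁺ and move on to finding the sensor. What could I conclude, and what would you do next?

I'll start with whether retained mitochondria would really mean failed clearance. TOM20 alone could mislead, because Parkin sends outer membrane proteins to the proteasome, but HSP60 covers that by reporting on the matrix. CCCP washout allows repolarisation, yet near-complete clearance in the DMSO arm would show that the pulse was sufficient. Your sister dishes also make selective death or failed loading unlikely explanations.

The word "specific" gives me more trouble. After Parkin marks a mitochondrion, removal relies on the same autophagosome formation and lysosomal fusion that other cargo needs, and those steps can be sensitive to Ca²⁺ chelation. Cleaved BAPTA is trapped inside cells, so its effects may outlast the wash. A general autophagy block would leave living, well-buffered cells full of mitochondria, exactly as you describe. The no-CCCP arms cannot reveal that, because you never measure turnover of any other cargo.

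I also wonder whether Ca²⁺ is the cause at all. BAPTA accumulates well above the bath concentration, binds zinc and iron, and can affect proteins directly, while ester cleavage releases formaldehyde. DMSO reproduces none of this. Fluo-4 would confirm that buffering happened without showing that buffering stopped clearance.

I would conclude only that BAPTA-AM impairs CCCP-induced mitochondrial clearance in these cells, and I am fairly confident that a sensor hunt would risk chasing shared machinery or a drug effect. Book the confocal, with two additions. First, measure starvation- or Torin-induced autophagic flux under the same BAPTA-AM exposure and washout, using LC3-II with and without bafilomycin, both during treatment and afterwards. Second, run the mitophagy assay with a matched AM-loaded analogue that binds Ca²⁺ poorly, checking that it leaves the Fluo-4 response largely intact. If general flux survives and the analogue permits clearance, a mitophagy-specific requirement becomes plausible enough to pursue. If general flux fails too, specificity remains unsupported, and if the analogue also blocks clearance, I would suspect an effect unrelated to Ca²⁺.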